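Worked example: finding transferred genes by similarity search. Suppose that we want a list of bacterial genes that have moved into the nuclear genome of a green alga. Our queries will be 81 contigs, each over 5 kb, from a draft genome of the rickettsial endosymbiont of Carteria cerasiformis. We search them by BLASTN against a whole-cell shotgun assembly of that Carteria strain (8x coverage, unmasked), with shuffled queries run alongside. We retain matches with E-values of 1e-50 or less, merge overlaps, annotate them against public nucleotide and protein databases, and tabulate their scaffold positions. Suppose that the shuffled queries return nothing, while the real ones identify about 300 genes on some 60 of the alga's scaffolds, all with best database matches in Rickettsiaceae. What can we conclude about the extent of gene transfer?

I first ask what went into the algal assembly. This strain carries the endosymbiont inside its cells, so washing or surface decontamination would leave the bacteria in place. Whole-cell lysis releases their DNA along with the alga's, and library preparation and assembly process both. With multiple bacteria per cell, the symbiont could easily be covered as deeply as the nucleus. I am therefore probably searching the symbiont's genome against an assembly containing that same genome.

Could this explain the whole result? Three hundred genes amount to roughly 300 kb, comfortably within a rickettsial genome of one to two megabases, and fragmentation across 60 scaffolds is unsurprising in a shallow assembly. Being listed among the alga's scaffolds does not make them nuclear.

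None of the checks separates these explanations. Shuffled queries and the stringent E-value exclude chance similarity, but these matches are real. Best hits in Rickettsiaceae are expected both for transferred genes and for the resident bacterium.

I can conclude nothing yet about the extent of transfer, and most or all of the 300 genes probably come from the symbiont's own chromosome. I would set aside scaffolds that are entirely bacterial and nearly identical to the queries, compare coverage and base composition, and look for rickettsial sequence joined to unmistakably algal nuclear sequence. Candidate junctions need support from long reads or PCR, since assemblies can contain chimeras. Persistence in a verified symbiont-free derivative would then make a convincing case for transfer.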